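Dear student,

A quick look at the average Raman spectrum of antibiotic-treated bacteria could persuade you that a susceptible strain is resistant. This optical fingerprint can move one way in some cells, the opposite way in others, and nowhere in the rest. Pooling unlike responses leaves little trace of any of them, which brings me to your question.

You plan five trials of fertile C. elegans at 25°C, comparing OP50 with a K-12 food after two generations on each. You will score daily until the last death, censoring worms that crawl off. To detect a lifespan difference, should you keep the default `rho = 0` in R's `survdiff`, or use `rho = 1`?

You will be pooling too, across days of life. At this temperature, more worms die before about day 10 of adulthood on OP50 than on several K-12 foods, but the survivors last as long or slightly longer. Those later days resemble the unmoved and oppositely moving cells. The default, logrank, weights every death time equally, and can overlook a 15% difference in mean lifespan.

Unlike the microbiologist, you know beforehand where the response lies, so you can weight it. Write `rho = 1`, the early-weighted Wilcoxon test, into your protocol now, and include `strata(trial)`. Show logrank beside it, but please don't read a large logrank p-value as evidence that any effect must be small. Estimate the size directly, as the difference in Kaplan-Meier means with its confidence interval.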